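# Grinding amorphous PET: crystallinity is not enough

## What grinding changes

Breaking up amorphous poly(ethylene terephthalate), or PET, for an enzyme assay by prolonged homogenization in water changes its physical state without significantly changing its crystallinity. Noncrystalline PET consists of a mobile amorphous fraction (MAF) and a rigid amorphous fraction (RAF), and homogenizing films lowers MAF and raises RAF. Matching crystallinity therefore does not show that ground PET is equivalent to its starting material.

Low crystallinity does not guarantee a highly degradable powder either. Amorphous pellets milled without pre-freezing remain noncrystalline, yet have increased RAF. They degrade about as much as unground amorphous film, and about half as much as pre-frozen powders from other mills. The likely reason is that frictional heat converts MAF to RAF, which appears to be harder for enzymes to attack. Because the mills differ, a difference in particle surface area could also explain the gap.

## Measuring both amorphous fractions

A workable way to detect the shift is to run differential scanning calorimetry (DSC) on ground and unground material. Calibrate for heat capacity and use the first heating, because melting erases processing history.

Only MAF contributes to the heat-capacity step at the glass transition, so measure the height of that step, ΔCp. The textbook calculation combines it with the melting enthalpy ΔHm, the cold-crystallization enthalpy ΔHcc (all per gram) and literature values for fully crystalline and fully amorphous PET:

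- Crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).
- The mobile fraction is MAF = ΔCp/(0.405 J/(g·K)).
- The rigid fraction is RAF = 1 − Xc − MAF.

A smaller step at unchanged crystallinity means that mobile material has become rigid. Use this to describe your substrate rather than to reject batches, because it isn't established that any DSC limit predicts hydrolysis, or that the shift makes homogenized films less degradable.

## Which PET needs this care

The powder difference occurs with the cutinase Cut190*SS over three days at 63 °C, and isn't established for other enzymes, temperatures or scales. To see whether it matters in a different setup, mill one pellet lot in the same mill with and without pre-freezing. Hydrolyze equal masses side by side and compare product release before it plateaus.

Wet homogenization is fine for semicrystalline bottle flakes, whose fractions shift little and whose degradation improves, though it stays below that of homogenized amorphous packaging. For amorphous pellets, pre-freeze in liquid nitrogen before milling. Compare MAF and RAF as well as crystallinity before calling any ground material unchanged, even if it was pre-frozen.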